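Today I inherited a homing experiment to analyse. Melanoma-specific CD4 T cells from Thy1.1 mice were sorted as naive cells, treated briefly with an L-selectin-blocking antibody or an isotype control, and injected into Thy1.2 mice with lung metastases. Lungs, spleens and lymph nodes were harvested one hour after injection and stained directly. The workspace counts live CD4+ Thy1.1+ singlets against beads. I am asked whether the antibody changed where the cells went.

Could this gate miss donors? It can when activated tumour-specific cells have spent days with persistent antigen. A CD4-negative population with greater killing activity may then build up, and I would need to gate on the congenic marker before looking at CD4. These tissues, however, came out one hour after injection of naive cells sorted for CD4. There has been no time for that population to develop, so I will keep the workspace as it stands.

For each tube, I will multiply the ratio of donor events to bead events by the number of beads added, then scale up for the portion of the organ stained. Dividing by the injected dose gives fractional recovery, which I can compare between treatments with each mouse as one replicate.

The nodes are the main readout, because naive cells use L-selectin to enter them from blood. The spleen will help me distinguish blocked node entry from a general loss of antibody-coated cells. I will describe lung values as cells recovered from lung, since many could still be inside vessels this early.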